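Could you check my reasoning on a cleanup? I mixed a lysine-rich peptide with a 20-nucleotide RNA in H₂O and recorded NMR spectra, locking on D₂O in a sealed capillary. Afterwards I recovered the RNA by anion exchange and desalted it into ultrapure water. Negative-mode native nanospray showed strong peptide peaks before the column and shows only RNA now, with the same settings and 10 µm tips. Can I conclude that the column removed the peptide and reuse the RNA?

Yes, that is the right reading, down to your detection limit.

An RNA-only spectrum can mislead when the sprayed solution contains D₂O. That solvent can nearly erase a peptide's negative-ion signal, apparently through sodium adduction, while leaving RNA visible, and it calls for a matched run in H₂O. Your lock solvent was sealed in a capillary and never touched the sample. Both spectra therefore came from ordinary water, and you need neither a solvent comparison nor finer tips.

Finish with the usual purity checks. Confirm the RNA's intact mass, then search the expected charge states for free peptide and for peptide bound to RNA. Spike a small portion with peptide at the highest level your next experiment could tolerate, and spray it under the same conditions. If the spike is clear and the unspiked portion shows nothing, report residual peptide as below that level. Finally, measure the RNA concentration by absorbance at 260 nm and go ahead with reusing it.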